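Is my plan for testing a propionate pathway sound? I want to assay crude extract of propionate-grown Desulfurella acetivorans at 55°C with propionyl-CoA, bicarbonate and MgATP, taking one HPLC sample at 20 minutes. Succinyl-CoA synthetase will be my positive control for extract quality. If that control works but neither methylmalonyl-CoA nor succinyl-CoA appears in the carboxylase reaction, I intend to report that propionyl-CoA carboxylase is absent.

Looking for the thioesters is the standard approach, but it overlooks any product released as acid. In this organism at 55°C, the carboxylase can be hard to measure that way and still yield labeled free methylmalonate from [¹³C]bicarbonate. The evidence is thin and qualitative. Rapid hydrolysis is one possibility, and another is weak activity with a little acid freed during workup. Your control won't settle it, since direct synthetase assays work in these same extracts.

Check recovery first. Spike about 0.1 mM methylmalonyl-CoA into mix without propionyl-CoA, with and without extract, at 55°C. Quench cold at 0, 1, 5 and 10 minutes and run HPLC for methylmalonyl-CoA, succinyl-CoA and free CoA. Equal disappearance points to chemical breakdown. For extract-dependent disappearance, identify the products.

If the spike survives and product formation is linear with time and protein, keep HPLC, using short incubations. If it survives but nothing forms, examine activity and sensitivity. If it goes mainly to succinyl-CoA or succinate, follow those. If it hydrolyzes or you need more sensitivity, try this qualitative procedure, which is workable though not proven superior:

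1. Incubate extract at 55°C in 100 mM Tris-HCl, pH 7.8, containing 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of MgCl₂, dithioerythritol and ATP. Run one control without ATP and another without propionyl-CoA.
2. Stop portions at 0, 5 and 10 minutes, and dry them at 70°C under nitrogen.
3. Add 50 μL MTBSTFA containing 1% tert-butyldimethylsilyl chloride, plus 50 μL anhydrous acetonitrile. Heat for 30 minutes at 70°C.
4. Analyze by GC-MS, with standards to tell methylmalonate from its isomer succinate and to correct for natural isotope abundance.
5. Accept activity if labeled methylmalonate rises over time and needs both ATP and propionyl-CoA.

Add the recovery test to your plan, and don't report absence from the 20-minute sample alone.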